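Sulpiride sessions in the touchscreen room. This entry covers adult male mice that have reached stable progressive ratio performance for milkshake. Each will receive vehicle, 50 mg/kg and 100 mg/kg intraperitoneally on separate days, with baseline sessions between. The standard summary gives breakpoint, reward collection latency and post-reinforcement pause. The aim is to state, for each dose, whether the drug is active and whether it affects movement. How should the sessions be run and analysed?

1. Plan to measure activity alongside the standard summary. At 100 mg/kg given 20 minutes beforehand, expect beam-break rates to drop by roughly 30% at both ends of the chamber, with no clear change in any of the three summary measures. Those alone would have you call an active dose inactive.

2. Fix the injection delay and counterbalance treatment order. The pattern varies with regimen: at 50 mg/kg and 40 minutes, breakpoint and front activity both fall, with no clear rear change. Delay is a likely but unproven reason for the difference. If you need to know, run both delays side by side at one dose.

3. Decide beforehand what size of change would matter for each measure. You will need this to interpret an apparently flat result.

4. Record a front beam 6 cm from the screen and a rear beam 3 cm from the magazine throughout the task. Activity and performance then cover the same period of drug action.

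5. Divide each beam's count by session duration. Otherwise a mouse that finishes early can look less active simply because it had less time.

6. For every mouse and dose, calculate 100 × (drug − vehicle)/vehicle separately for front rate, rear rate, breakpoint, collection latency and pause. Pooling would conceal disagreement. Slowing gives negative changes in rates and positive changes in latencies.

7. Plot the mean changes together with confidence intervals. Describe performance as spared only if the task intervals exclude the changes chosen in step 3, because a wide interval can contain both zero and a real impairment.

8. Write a conclusion for each dose and delay. A lower breakpoint establishes that the drug is active, but consult the beam rates before saying anything about movement. Where only the rates clearly fall, report that sulpiride reduced activity with no detected change in task performance.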